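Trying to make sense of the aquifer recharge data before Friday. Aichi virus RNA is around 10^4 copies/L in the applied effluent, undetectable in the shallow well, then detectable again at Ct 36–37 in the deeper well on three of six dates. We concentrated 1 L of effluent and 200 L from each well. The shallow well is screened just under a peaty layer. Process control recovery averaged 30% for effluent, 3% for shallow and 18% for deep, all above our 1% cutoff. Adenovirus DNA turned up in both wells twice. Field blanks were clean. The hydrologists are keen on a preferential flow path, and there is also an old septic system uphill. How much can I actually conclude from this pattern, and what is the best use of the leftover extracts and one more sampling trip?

You have tentative evidence of virus at depth, but cannot establish its route or source. The shallow negatives may be false: recovery was sixfold lower there, and peat humics inhibit reverse transcription. Similar concentrations could easily be missed, and adenovirus suggests viruses reach both wells.

- Before Friday, spike control RNA into both wells' extracts, neat and diluted 1:5 and 1:10. A delay relieved by dilution means inhibition, so retest in replicate with an inhibitor-tolerant RT mix or after cleanup. In one-step reactions, T4 gene 32 protein (25 ng/µL) plus BSA (400 ng/µL) may also relieve it without diluting weak positives. The benefit varies between labs, so check with spiked Aichi RNA. No delay suggests processing losses.
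- Save some deep extract for sequencing to confirm those weak positives.
- On the trip, sample effluent, both wells, the septic system and groundwater just below it. Compare genotypes, chloride and boron, and add a 20 L shallow sample, which may recover better.

Demonstrating preferential flow would take a tracer test.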